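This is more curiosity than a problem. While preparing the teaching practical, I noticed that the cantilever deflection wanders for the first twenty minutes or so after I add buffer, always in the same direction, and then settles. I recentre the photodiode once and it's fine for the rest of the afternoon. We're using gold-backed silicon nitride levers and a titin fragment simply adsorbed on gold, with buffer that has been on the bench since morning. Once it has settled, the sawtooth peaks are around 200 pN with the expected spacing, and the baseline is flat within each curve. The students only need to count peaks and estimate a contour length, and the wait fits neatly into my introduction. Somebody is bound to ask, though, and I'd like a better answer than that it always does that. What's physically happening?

The lever is acting as a tiny bimetallic strip. Gold expands much more than silicon nitride, so a fraction of a degree bends it measurably. Even bench-temperature buffer differs from the instrument, and adding it changes how the lever sheds the laser's heat. The lever follows as the cell slowly equilibrates, and the same routine gives the same direction each time.

Surface stress probably contributes too, as water, ions and stray protein settle differently on the gold and nitride faces.

Nothing is wrong, and the drift is too slow to affect peak counts or contour lengths, so keep recentring after your introduction. You can tell the students that a lever sensitive enough to feel one protein unfold is also a very good thermometer.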